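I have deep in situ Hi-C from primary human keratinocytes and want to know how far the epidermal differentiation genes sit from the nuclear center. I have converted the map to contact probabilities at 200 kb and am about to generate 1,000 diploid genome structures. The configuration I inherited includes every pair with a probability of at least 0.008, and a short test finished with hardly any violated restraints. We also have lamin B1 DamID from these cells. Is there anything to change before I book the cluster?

Yes. Lower the final interchromosomal cutoff to about 0.002.

A contact with probability p belongs in about S × p of your S structures. Your setting therefore removes everything expected in fewer than eight models. That sounds harmless, but weak contacts between chromosomes are so numerous that together they determine where chromosomes sit. Leaving them out distorts radial profiles and weakens A/B segregation. Even a contact expected in just two models is worth keeping. Your clean test cannot reveal the problem, because an omitted contact is never counted as violated.

I would run it like this.

1. Give contacts between chromosomes their own cutoff, ending at 0.002, and set the intrachromosomal one separately.
2. Introduce contacts in stages, strongest first. Within each stage, alternate between assigning contacts to structures and optimizing coordinates until the fit converges.
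3. Repeat from independent starting coordinates, saving the late stages. Compare radial profiles and compartment segregation. If changing the cutoff moves them more than changing the run does, your answer still depends on the cutoff.
4. Keep the DamID out of the fit and test whether modeled lamina association agrees with it. Sensible distances within a chromosome do not establish that it is in the right place.
5. If the library proves poor in interchromosomal pairs, add DamID and any available FISH as restraints. Consider fitting DamID if the nuclei are flat, too. You will then need something else for validation, such as TSA-seq or separate imaging.

Support for 0.002 is limited to idealized simulation, and neither lower values nor ligation noise have been explored, so take step 4 seriously. If you change the bin size, population size or software, treat one population as truth, simulate its map, and rebuild it three times at each of several cutoffs. Use one that recovers the known radial profiles.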